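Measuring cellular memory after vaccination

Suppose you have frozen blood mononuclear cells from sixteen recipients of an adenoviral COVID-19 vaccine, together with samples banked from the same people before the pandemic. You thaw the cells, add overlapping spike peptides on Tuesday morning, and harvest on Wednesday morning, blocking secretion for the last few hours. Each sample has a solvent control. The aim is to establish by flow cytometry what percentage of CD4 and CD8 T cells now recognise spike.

Most beginners gate CD3, split CD4 from CD8, count IFN-γ+ events and subtract the solvent well. The result looks convincing, because the prepandemic samples are largely quiet. Nevertheless, it is too high.

During a day in culture, IFN-γ released by true memory cells prompts mucosal-associated invariant T (MAIT), γδ and NK cells to make their own. These bystanders can outnumber the specific producers. They respond only where a real response has occurred, so neither negative control exposes them, and they upregulate CD69 as true responders do. The CD8 estimate should suffer most, since most MAIT cells carry CD8.

The remedy is to stain for lineage. Begin with live CD3+ singlet lymphocytes, which leaves NK cells behind. Discard TCRγδ+ cells, followed by cells that are both Vα7.2+ and CD161-high. Either marker alone would also catch conventional cells. Only now draw the CD4 and CD8 gates, express IFN-γ+ events as a percentage of each, and subtract the matching solvent value.

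Alternatively, harvest at about eight hours, when production is still essentially confined to conventional T cells.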